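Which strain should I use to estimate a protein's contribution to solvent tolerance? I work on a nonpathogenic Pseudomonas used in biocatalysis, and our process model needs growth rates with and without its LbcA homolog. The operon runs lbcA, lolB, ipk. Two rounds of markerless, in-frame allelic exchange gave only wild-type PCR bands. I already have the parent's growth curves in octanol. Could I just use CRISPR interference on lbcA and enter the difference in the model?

Use a strain in which lbcA is replaced by a permanently retained aacC1 cassette, transcribed toward lolB. Both downstream genes are essential, and CRISPR interference would probably repress them too, contaminating your estimate. Your deletion may have failed for a related reason, since even in-frame alleles can lose internal promoters or transcript stability.

Clone the cassette between your existing arms with its own promoter and no terminator after it. Keep lolB's ribosome-binding site and start codon, including overlapping bases. Add gentamicin during counterselection, then verify that neither vector nor intact lbcA remains, because resistance alone does not exclude single crossovers. Do not flip the marker out, as survival may depend on its promoter.

This advice rests on a qualitative precedent at the same locus in P. aeruginosa. The mechanism is untested, and your species may differ.

Before fitting anything, compare lolB and ipk transcripts with the parent's, because altered envelope synthesis can itself change solvent tolerance. Enter the growth difference as LbcA's contribution only if supplying lbcA alone in trans reverses it.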